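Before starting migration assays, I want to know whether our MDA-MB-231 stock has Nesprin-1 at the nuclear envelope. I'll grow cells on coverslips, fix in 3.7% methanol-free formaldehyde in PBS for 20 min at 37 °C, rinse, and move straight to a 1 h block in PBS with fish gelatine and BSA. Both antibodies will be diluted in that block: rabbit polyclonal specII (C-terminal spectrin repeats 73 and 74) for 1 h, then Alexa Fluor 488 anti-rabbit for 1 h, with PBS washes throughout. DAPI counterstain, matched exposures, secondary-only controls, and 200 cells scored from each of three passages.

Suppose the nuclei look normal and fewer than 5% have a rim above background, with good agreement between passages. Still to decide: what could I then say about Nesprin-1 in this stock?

I need the antibody to reach the nuclear envelope, and I see no permeabilisation step. Methanol-free formaldehyde leaves membranes largely impermeable to IgG, and neither the block nor the washes contain detergent. Even though these spectrin repeats can face the cytoplasm, they still lie behind the plasma membrane. That barrier could remove nearly all specific staining, leaving rims only in occasional damaged cells.

Would my comparisons expose this? DAPI is small enough to enter fixed cells, so normal nuclei say nothing about antibody access. The secondary-only control accounts for background, but cannot reveal missing signal. All three passages share the same barrier, so the error repeats instead of cancelling.

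I could therefore say nothing yet about whether this stock has Nesprin-1 at the envelope, since I would expect almost no rims even if it were abundant. I would repeat with 0.2% Triton X-100 for about 10 minutes after fixation, including a lamin antibody to confirm access and a known Nesprin-1-positive cell line to confirm that specII works. Only if those controls stained while the stock remained negative would I report little or no envelope Nesprin-1 carrying this epitope.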